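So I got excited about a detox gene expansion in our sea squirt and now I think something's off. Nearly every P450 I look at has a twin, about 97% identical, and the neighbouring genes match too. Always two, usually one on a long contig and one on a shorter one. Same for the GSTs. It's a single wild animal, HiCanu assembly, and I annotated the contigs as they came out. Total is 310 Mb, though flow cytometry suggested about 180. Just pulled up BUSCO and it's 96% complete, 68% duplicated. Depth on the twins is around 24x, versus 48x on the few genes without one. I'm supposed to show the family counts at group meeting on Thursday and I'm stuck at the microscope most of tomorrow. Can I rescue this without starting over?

Yes, and you can keep your annotation. The twins are almost certainly the animal's two haplotypes, which HiCanu keeps separate. Half depth, 68% duplicated BUSCOs and the inflated size all agree, so purge the assembly and recount.

1. Tonight, start the inputs for purge_dups. Map the HiFi reads with minimap2 using the map-hifi preset, and run the split assembly self-alignment.
2. Before the microscope, check the cutoffs against the depth histogram. The haploid/diploid boundary should be near 36x. Set it by hand if needed, since the large 24x peak can fool calcuts, then run purge_dups and get_seqs with BUSCO queued afterwards.
3. Tomorrow evening, look for roughly 180 Mb, duplication under about 5% and completeness near 96%. If completeness drops more than a couple of points, revisit the cutoffs.
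4. Remove genes in the purged regions from your original GFF and recount. Liftoff can transfer the models to the trimmed contigs later.

If time runs out, count each half-depth pair with matching neighbours once, count each full-depth gene once, and label the totals provisional. That is perfectly respectable for Thursday.

Keep the removed sequence and check that each discarded P450 or GST has a retained partner, because purging can swallow real tandem copies. Any expansion that survives is worth comparing with Ciona.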